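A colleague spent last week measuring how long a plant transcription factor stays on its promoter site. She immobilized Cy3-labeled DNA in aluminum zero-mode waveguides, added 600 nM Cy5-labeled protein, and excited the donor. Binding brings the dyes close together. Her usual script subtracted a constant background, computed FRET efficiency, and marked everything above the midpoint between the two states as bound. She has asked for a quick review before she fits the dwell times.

Reclassify the frames with M = A × (D − D0)², where A is acceptor intensity, D is donor intensity, and D0 is that DNA molecule's unbound donor level. This score is large only when the acceptor is bright and the donor has left its plateau.

The change matters because labeled protein adheres to waveguides and contributes a wandering acceptor signal, even when only the donor is excited. Efficiency then rises with no binding at all. Since aluminum quenches Cy5, real complexes may read just 0.5–0.6, and stray signal of roughly 0.4 × D0 crosses her cutoff. Her script can therefore invent events and fuse neighboring ones. Constant subtraction cannot fix this, nor can a two-state hidden Markov model on efficiency.

She should rerun the analysis in this order.

1. Correct background and bleed-through, then look for acceptor drift beside a steady donor, the sign of sticking.
2. Remove blinks and bleaching, where the donor falls past its bound level to background. Total intensity is a poor guide because stuck protein inflates it.
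3. Take D0 as the median of each trace's upper donor plateau.
4. Compute M for all remaining frames.
5. Choose one threshold per trace, between the baseline and clearly anticorrelated events, and call higher frames bound. Start at one eighth to one quarter of the bound M level, provided that clears the noise. M scales with brightness cubed, so raw scores must not be pooled.

Before fitting, she should overlay the calls on both channels and confirm opposing steps at each boundary. DNA with a nonbinding site, also at 600 nM protein, should give essentially no events. For simple binding, a titration should change the association rate but not the lifetimes. These checks matter because the score has no measured error rates. It needs a stable D0, can miss low-FRET binding, and cannot give distances.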